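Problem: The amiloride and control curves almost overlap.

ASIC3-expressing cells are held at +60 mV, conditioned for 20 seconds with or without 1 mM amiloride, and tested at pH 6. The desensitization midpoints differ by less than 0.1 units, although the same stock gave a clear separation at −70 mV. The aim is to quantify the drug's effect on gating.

Reporting failed drug delivery, or no gating effects, would probably be wrong. Positive voltage relieves pore block and nearly eliminates this particular shift, while other modulation continues.

Repeat both voltages with concurrent controls and matched solutions, sampling every 0.05 pH units near the midpoint. Separately, apply amiloride during activation and measure block, decay and the pH 7/pH 6 current ratio. Persistent slowing and ratio enhancement confirm active drug. Selective loss of the shift suggests pore involvement. Its absence in extracellular mutants does not contradict this, since those mutations can disturb desensitization itself.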